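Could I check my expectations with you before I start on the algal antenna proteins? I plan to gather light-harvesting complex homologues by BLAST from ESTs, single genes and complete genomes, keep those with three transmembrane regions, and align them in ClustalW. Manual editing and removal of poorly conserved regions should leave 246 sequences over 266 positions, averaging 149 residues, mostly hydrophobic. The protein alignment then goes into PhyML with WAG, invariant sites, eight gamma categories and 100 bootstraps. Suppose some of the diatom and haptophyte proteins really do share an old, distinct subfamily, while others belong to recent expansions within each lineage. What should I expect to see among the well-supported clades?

I'll follow a protein from the database to its bootstrap value. BLAST can miss divergent copies, ESTs favour expressed genes, and the three-helix filter can discard fragments or real members whose helices are poorly predicted. Those losses shrink families and make absences unreliable, but they hardly create a mixed clade. Redundant ESTs or alleles could imitate a small expansion, so I would count copies from the genomes.

Trimming then leaves behind the variable loops and targeting sequences. With 149 residues on average across 266 columns, roughly 44% of the matrix is empty, and little information remains to order ancient splits.

Could the method or the use of amino acids manufacture clades from what survives? WAG fits hydrophobic helices imperfectly, and bootstrapping does not expose systematic bias. However, that bias would have to unite the same unrelated proteins across most resamples. Hydrophobicity is shared throughout this family, so I expect it mainly to erode resolution, with occasional misplacement of long branches. Nucleotides would add saturated third positions and lineage-specific GC bias at this depth, so they would be no better a guide.

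I therefore expect the old subfamily to appear as a supported clade containing both diatom and haptophyte proteins, apart from other paralogues of the same species. Recent expansions should form diatom-only or haptophyte-only clusters, often with short branches and sometimes nested inside the shared clade. The backbone connecting subfamilies will probably have weak support, often below 50%. The mixed clade would support shared gene ancestry, although it would not distinguish vertical inheritance from ancient transfer.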